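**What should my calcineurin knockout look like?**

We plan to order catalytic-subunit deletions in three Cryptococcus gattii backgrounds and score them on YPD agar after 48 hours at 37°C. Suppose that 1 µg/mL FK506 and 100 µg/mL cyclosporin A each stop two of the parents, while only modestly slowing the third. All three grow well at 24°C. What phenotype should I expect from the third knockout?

**Best answer**

Your forecast would rest on two negatives obtained by much the same route. Whatever hides an effect from one such test can hide it from the next. Antibody-based maps of transcription factor binding do this: successive maps miss the same occupied sites, possibly because other proteins obstruct detection.

Your drugs bind different partners, FKBP12 and cyclophilin A, but each needs to get in, stay in and form enough complex. A tolerant strain may fall short for both, for reasons nobody has pinned down. Predicting a mild phenotype would then understate its need for calcineurin.

Expect the knockout to grow worse than its drug-treated parent, though the evidence is too thin to say by how much. Spot fivefold dilutions of two independent mutants beside that parent at both temperatures. They may still outgrow the other backgrounds' mutants on agar yet be just as impaired in liquid, so add triplicate shaken growth curves for up to 96 hours before ranking them.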